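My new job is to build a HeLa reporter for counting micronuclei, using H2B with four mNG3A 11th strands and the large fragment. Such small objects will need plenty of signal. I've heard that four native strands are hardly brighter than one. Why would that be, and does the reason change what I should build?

The shortfall is real: I should expect only about a third extra. Its cause is unsettled. The repeats might stick to each other, tag protein levels might fall, or the large fragment might run short. I can act without knowing, because redesign improves these arrays. I'll exchange every Asp-Met-Met tail for one or two aspartates, testing each with and without tyrosine 12. After measuring the four-copy versions beside the native array, corrected by a co-expressed reference, I'll count micronuclei with the brightest one that beats it and forms no aggregates.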